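This method is for judging whether Tritrichomonas burden explains differences in the ileal tuft cell response of mice, as during co-infection. Fecal qPCR can make burdens look equal when they differ. In C57BL/6J mice four weeks after simultaneous infection with Tritrichomonas and Entamoeba muris, cecal Tritrichomonas copies are lower than with Tritrichomonas alone, but fecal copies are not. Ileal Pou2f3 and Sucnr1 transcripts are also lower. Expect cecal burden to predict roughly half or more of their variation, and fecal copies to show no clear relationship.

E. muris probably weakens the response mainly by lowering Tritrichomonas burden. Cecal burden could instead be only a marker of reduced succinate delivery in the ileum, and partial suppression of tuft cells remains possible. Feces may miss the difference by underrepresenting mucus-associated protists, or may simply be a noisier measure.

Quantify Tritrichomonas in cecal contents, collecting feces and distal ileal tissue from the same singly infected and co-infected mice. Do not substitute cecal succinate, which tracks burden weakly and stays high despite the weaker response. Do not substitute qPCR of ileal contents either, which often fails to amplify and agrees poorly with cecal burden in naturally colonized mice.

One way to extract DNA is to suspend about 150 mg of sample in 1.5 mL of stool lysis buffer, bead-beat for 30 seconds, heat at 95°C for five minutes and bead-beat again before purification. Run 18S ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies to one. Standard copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies rather than organisms.

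Plot each mouse's transcripts against its cecal and fecal burdens separately, then fit expression against cecal burden, group and sex. A shared line is consistent with a burden explanation, while a group gap at comparable burdens points to something additional. Cecal burden does not clearly predict tuft cell counts or gut length, so measure those directly, by sex, if they matter.

For other strains, diets, competitors or time points, save cecal contents at any planned necropsy, since this costs little. Before adding animals solely for cecal sampling, check in those paired samples whether feces track cecal burden.

Feces remain suitable for confirming colonization and following a collapse, as when E. muris is added to established Tritrichomonas and the fecal signal nearly vanishes within about ten days. When interpreting tuft cell transcripts, measure cecal burden by default.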